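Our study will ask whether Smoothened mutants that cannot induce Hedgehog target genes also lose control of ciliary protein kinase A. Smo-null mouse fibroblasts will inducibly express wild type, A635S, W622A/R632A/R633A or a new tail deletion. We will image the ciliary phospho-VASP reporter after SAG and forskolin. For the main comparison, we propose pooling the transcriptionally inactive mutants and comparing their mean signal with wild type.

The proposed pool contains W622A/R632A/R633A, which still suppresses the reporter despite failing to induce Gli1. A635S is impaired on both measures, so averaging them would hide the distinction under study. We will instead analyze each mutant separately. Because results differ between labs, we will measure the reporter and Gli1 mRNA in all our lines, with and without SAG, beside null and wild-type controls. Provided that treated wild type separates from null, each mutant will receive two reported outcomes, and neither will be inferred from the other.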